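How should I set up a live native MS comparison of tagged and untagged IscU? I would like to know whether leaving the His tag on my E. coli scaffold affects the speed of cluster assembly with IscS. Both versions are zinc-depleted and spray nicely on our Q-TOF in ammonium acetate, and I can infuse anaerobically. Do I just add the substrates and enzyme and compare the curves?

You could wrongly conclude that the tag is harmless. Acetate inhibits IscS, so both scaffolds might simply be waiting for sulfur. Switch the proteins and the reaction to degassed 200 mM ammonium formate at pH 8.0, which permits assembly, though more slowly than Tris/NaCl does. Because of that shortfall, test both constructs in an anaerobic spectrophotometer first, reading 456 nm in formate and in Tris/NaCl. Compare the starting slopes to size the buffer effect and see whether any tag effect persists in both. Then interpret your Q-TOF curves as a comparison within formate.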